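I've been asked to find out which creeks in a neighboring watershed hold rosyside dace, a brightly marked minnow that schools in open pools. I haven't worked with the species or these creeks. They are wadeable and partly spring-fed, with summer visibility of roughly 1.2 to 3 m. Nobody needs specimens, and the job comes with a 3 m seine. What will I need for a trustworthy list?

I should snorkel wherever horizontal visibility exceeds 1 m, and also seine some sites, especially the murkiest. For minnows such as redspot chub and southern redbelly dace in clear, spring-influenced streams, snorkeling typically gives two to three times a small seine's detection rate. For my species, that makes extra misses by net a risk to check. In those streams cloudiness hurts netting too, and snorkeling may lead down to about 1 m, though support there is slim. I'll keep the seine if it does better or finds dace that I miss underwater.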